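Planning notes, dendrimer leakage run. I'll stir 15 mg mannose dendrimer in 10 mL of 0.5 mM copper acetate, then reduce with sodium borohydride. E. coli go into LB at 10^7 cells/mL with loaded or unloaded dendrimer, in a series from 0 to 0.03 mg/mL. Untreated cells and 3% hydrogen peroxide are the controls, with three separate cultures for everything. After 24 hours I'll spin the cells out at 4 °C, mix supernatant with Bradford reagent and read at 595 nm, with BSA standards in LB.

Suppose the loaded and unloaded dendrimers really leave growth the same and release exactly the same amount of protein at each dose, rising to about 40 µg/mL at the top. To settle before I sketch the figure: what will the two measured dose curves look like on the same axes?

If this run produced a false gap between the curves, the likely blind spot would be material carried into the Bradford reaction. Untreated cells, peroxide controls and BSA standards contain neither copper nor dendrimer, so all could look normal despite interference.

Copper is the candidate that differs between the series, since it could associate with the dye or protein. However, the preparation contains 1.5 mg/mL dendrimer, so the top dose is a 50-fold dilution. Even if all the copper stayed in the supernatant and dissolved, it would reach only 10 µM, or about 0.6 µg/mL, before further dilution into reagent. Bradford chemistry does not depend on copper reduction, and the strong acid weakens metal binding. Appreciable interference would be expected at roughly millimolar levels, far above this. So little copper would also contribute negligible absorbance as particles.

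The dendrimer itself could bind Coomassie, particularly if it retains free amines. At up to 30 µg/mL, it might add some signal beside 40 µg/mL protein, although mannose capping should limit this. Both series contain the same scaffold at the same doses, so any contribution should move them together. Cell-free dendrimer blanks in LB would correct the absolute values.

The sketch should therefore show two curves overlapping within experimental scatter, rising from the untreated baseline to roughly 40 µg/mL at 0.03 mg/mL. Copper loading should produce no visible separation.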